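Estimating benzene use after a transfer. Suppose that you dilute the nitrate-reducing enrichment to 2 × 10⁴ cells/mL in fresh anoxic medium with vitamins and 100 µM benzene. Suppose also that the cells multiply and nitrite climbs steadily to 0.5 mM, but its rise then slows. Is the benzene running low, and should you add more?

A slowdown near 0.5 mM after a heavy dilution is the clue. In this enrichment and medium, growth and about that much nitrite come before any benzene consumption, and nitrite slows as degradation starts. Your bottle probably still holds nearly all its benzene, although dividing nitrite by 10 would suggest that half is gone.

Measure benzene by gas chromatography, with nitrate and nitrite from the same bottle. Run benzene-free bottles with matching inoculum and medium, and count a similar nitrite rise as background. Add benzene only when the chromatography shows that it is running low.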